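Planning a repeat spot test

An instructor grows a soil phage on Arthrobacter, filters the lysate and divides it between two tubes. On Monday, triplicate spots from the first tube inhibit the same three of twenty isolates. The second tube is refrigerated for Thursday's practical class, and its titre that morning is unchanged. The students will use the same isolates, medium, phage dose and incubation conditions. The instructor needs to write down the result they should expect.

Both tubes contain a single lysate, so their particles were made by the same host. Forecasts become unreliable when a phage is regrown on another strain. Spot-test coverage can then change severalfold, sometimes from about 10% to 70%, even with an unchanged genome, CsCl purification and hosts whose annotated restriction-modification systems match. No regrowth separates these tubes, and Monday's result is therefore the right forecast. The instructor should list the same three isolates, or 15% of the panel, and have the class score clear, turbid and absent zones as usual.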